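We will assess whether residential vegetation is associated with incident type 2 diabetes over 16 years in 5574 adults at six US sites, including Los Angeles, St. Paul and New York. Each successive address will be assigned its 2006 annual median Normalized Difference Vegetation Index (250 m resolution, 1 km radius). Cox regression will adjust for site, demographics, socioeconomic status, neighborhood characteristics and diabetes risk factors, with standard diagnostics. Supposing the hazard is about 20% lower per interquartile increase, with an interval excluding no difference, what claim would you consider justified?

I'll start with the leaves, which absorb red light and reflect near infrared. The satellite turns that contrast into NDVI, blending trees, lawns, roofs and roads within each pixel. Vegetation type and accessibility get left behind, but overall greenness survives.

Next, a year's readings become a median, which discards the summer peak. Leaf fall and snow lower the values in St. Paul much more than in Los Angeles, so could this misrepresent exposure? Between cities it could, but the regression adjusts for site, so the informative comparisons are among people who share a winter. To overturn the result, season would have to substantially reorder neighborhoods within a city. Leafy suburbs generally remain greener than paved districts in the spring and autumn readings that tend to set the median, and a median resists snowy extremes. Seasonal compression may alter the effect per NDVI unit somewhat, but is unlikely to create an inverse association.

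The pixels are then averaged over 1 km and attached to each address. Moves are captured, while vegetation changes before and after 2006 are lost. That would matter if many neighborhoods swapped rank, but established urban patterns change slowly, so I expect mild blurring at most.

Finally, the regression turns exposure into a hazard ratio. Greenness could carry with it unmeasured wealth or healthier people's housing preferences. The adjustments address the main routes, though what remains could plausibly explain part of a 20% difference, which limits a causal claim.

I would consider it justified to say that greater residential greenness was associated with lower incidence of type 2 diabetes in this cohort, with an adjusted hazard ratio of about 0.8 per interquartile increase in 2006 annual median NDVI. That association stands as measured, although it does not establish that planting vegetation would reduce diabetes by that amount.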